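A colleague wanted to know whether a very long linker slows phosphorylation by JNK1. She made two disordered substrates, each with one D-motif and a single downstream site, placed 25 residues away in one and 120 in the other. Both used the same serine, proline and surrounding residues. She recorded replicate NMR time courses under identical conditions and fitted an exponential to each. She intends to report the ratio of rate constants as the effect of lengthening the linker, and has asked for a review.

JNK1 rates depend strongly on acceptor identity and flanking sequence, so comparing a near serine with a far threonine can make a sequence effect look like a distance effect. Here the acceptor and flanks are identical, and both sites are downstream, so neither sequence nor orientation confounds the comparison. Her analysis is right, and she should report the ratio with its uncertainty as planned. The weak distance dependence at roughly 13 to 43 residues need not extend to 120. Results differ among labs, so she should check that any difference exceeds her replicate scatter.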